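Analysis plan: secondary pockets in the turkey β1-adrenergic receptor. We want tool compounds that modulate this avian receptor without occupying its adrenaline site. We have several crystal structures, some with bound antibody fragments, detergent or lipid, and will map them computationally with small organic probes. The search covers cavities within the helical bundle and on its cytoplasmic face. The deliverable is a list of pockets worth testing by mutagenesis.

In GPCRs, interior allosteric pockets can bind potent ligands even when their main FTMap hot spot holds only about 7 to 13 probe clusters. This is probably partly because a limited supply of clusters is shared with orthosteric and lipid sites. The 16-cluster druggability threshold for soluble proteins could cost us over a third of real sites, so selection will depend on rank within each structure.

1. We will trim each model to its seven-helix domain and rebuild missing side chains, keeping probes out of irrelevant domains and artificial holes.
2. We will run FTMap, which ranks single hot spots by cluster count, and FTSite, which groups neighboring hot spots and ranks them by probe-protein contacts.
3. A pocket will pass if it contains FTMap hot spot 0, 1 or 2, or matches one of FTSite's top three sites.
4. Before rejecting a pocket, we will sum its adjacent hot spots, starting with centers within about 5 Å in the same cavity, and accept it if the total ranks in the top three. Such passes will be labeled, since only individual examples support summing.
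5. We will map all available structures, because counts shift with conformation. One pass will suffice. Counts will set the order of follow-up, with no lower cutoff, as none is validated.
6. We will overlay crystallographic ligands and lipids to flag the orthosteric and lipid sites, which often rank first.

As a control, we will process related receptors with known modulators removed, scoring a hot spot within 5 Å of the ligand as a hit. If known sites are missed, we will widen the rank limit for this family.

The report will describe passing pockets as candidates with an unknown false-positive rate. It will note that recovery may be poorer in structures solved without a modulator, and that neither program reliably assesses the membrane-facing surface.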